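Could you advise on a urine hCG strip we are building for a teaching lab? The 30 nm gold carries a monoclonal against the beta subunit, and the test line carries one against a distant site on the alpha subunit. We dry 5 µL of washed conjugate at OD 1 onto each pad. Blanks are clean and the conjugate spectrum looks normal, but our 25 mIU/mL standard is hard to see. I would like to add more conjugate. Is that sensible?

The usual fix for a faint line is more conjugate, and its flaw is that excess detector can cover the sites needed for capture. That risk arises when one monoclonal does both jobs or the two epitopes overlap. Your antibodies bind distant sites on different subunits, so they are not competing. Go ahead with the increase.

1. Keep the volume at 5 µL and prepare pads at OD 1, 2, 4, 6 and 8, with OD 0.5 as a lower reference.
2. Run negative urine, urine containing 25 mIU/mL and a strong positive, each at least in duplicate. Read them at the same time point.
3. Take the OD that gives the strongest weak-positive line while the blanks stay clean. Background is likely to set your ceiling.
4. Compare the old and new recipes on replicated serial dilutions.

Labs differ in how much they gain from extra conjugate, so confirm the improvement on your own strips. If you still need more signal, vary the antibody loading as routine optimization, since it can affect aggregation with any pair, or try more capture antibody.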